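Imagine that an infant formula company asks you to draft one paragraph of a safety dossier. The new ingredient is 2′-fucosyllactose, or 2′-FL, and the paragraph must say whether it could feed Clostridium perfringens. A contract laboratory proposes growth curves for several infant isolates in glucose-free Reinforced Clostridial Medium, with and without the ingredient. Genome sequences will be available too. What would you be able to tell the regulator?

From those curves alone, you could not say that the organism is unable to use it. In that broth, which we call RCM, C. perfringens levels off early whether or not 2′-FL is there, and leaves most of it untouched. Put the same strains in yeast-Casitone medium, YC, and they consume it and make more organic acids. Nobody knows which difference between the broths is responsible, but your paragraph could end up offering false reassurance.

So what do you commission? First, ask for YC, which is YCFA medium with the fatty acids and usual sugars omitted. Each isolate gets 48 hours with 1% 2′-FL, roughly 20 millimolar, and 48 hours without. An uninoculated tube and a known user go alongside.

Second, and this matters just as much, follow the sugar. Thin-layer chromatography of the final supernatants will do, with 2′-FL, lactose and fucose as standards. If 2′-FL has fallen, and growth or acids beat the no-sugar control, you report use in YC. If not, and the known user did consume it, you report "use not detected" and give the conditions. Where lactose and fucose are both simply left behind, note that as cleavage.

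Third, open the genomes of the remaining negatives. You may find a GH95 fucosidase gene, but can the enzyme reach the sugar? Look for a secretion signal peptide, and also for a fucosyllactose transporter with its binding protein. Further media are mainly worth trying when the gene is intact and one of those routes exists. In C. perfringens the enzyme is predicted to be secreted, although some strains with the gene still use 2′-FL poorly. With an internal enzyme and no transporter, as in some Bifidobacterium breve, you would accept the negative for pure culture.

For this dossier, then, send the proposal back, add YC and the sugar measurement, and draft your paragraph from those results.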